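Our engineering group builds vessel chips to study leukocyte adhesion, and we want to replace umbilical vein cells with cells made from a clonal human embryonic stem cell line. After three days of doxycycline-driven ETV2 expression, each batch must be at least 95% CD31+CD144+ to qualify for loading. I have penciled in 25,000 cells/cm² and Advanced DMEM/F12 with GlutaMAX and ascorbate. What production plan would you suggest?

Induce a nearly confluent monolayer in ordinary DMEM/F12, adding 1 µg/mL doxycycline and nothing else. Despite the similar name, Advanced DMEM/F12 includes insulin, which lowers purity during this step. Your mixture is LaSR, in which roughly two thirds of the cells may miss your gate, forcing you to sort.

Raise seeding to 100,000–300,000 cells/cm², using Matrigel and mTeSR with ROCK inhibitor, and begin the three-day induction the following morning. The culture will thin out, which is an acceptable price for a purity that should meet your threshold. To regain numbers, transfer about 30,000 cells/cm² to collagen IV and feed with human endothelial serum-free medium supplemented with 2% B-27 and 20 ng/mL FGF2. Budget for approximately fourfold your starting number on day 5.

Not every lab sees the same benefit, so split your first batch between the two induction media and compare them by flow cytometry. Before loading chips, also confirm that TNF-α induces ICAM1, since your adhesion assay depends on that response.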